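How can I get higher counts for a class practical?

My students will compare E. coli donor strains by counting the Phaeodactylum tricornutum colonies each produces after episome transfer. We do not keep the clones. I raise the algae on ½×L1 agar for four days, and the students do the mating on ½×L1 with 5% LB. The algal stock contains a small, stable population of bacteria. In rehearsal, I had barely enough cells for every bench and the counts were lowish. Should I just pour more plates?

Your algae first meet LB on the mating plate. Put the same 5% into their four-day growth plates too. Extra mineral plates would only supply more cells, whereas growth with LB gives around twice as many per plate and makes them about twice as productive in conjugation, cell for cell. A small bacterial population does not rule this out, though you should inspect for overgrowth and reduce any heavy contamination first. This has not been widely tested, so rehearse with both kinds of lawn, using one donor and the same diatom density.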